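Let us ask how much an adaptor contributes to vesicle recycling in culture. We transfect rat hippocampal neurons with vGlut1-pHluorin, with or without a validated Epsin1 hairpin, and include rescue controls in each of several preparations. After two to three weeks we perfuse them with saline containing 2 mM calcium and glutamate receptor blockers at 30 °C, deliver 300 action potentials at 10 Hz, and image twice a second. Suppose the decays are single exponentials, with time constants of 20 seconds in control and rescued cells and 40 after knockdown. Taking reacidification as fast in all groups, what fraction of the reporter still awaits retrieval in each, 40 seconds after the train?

Because reacidification is fast, we can treat the fluorescence above baseline as a measure of the reporter still on the surface. We might wonder whether retrieval during the 30-second train upsets the comparison, since control cells will have recovered more reporter by the time stimulation ends. That affects the height of the peak, but the fractional decay of a single exponential is independent of its starting height. We therefore normalise each trace to its value at the end of the train and write the remaining fraction as exp(−t/τ).

For control and rescued cells, 40 seconds is two time constants, giving exp(−2), or 0.135. After knockdown it is only one time constant, giving exp(−1), or 0.368. Halving the retrieval rate thus leaves about 2.7 times the fraction outstanding at this moment, and the rescue lets us attribute that slowing to loss of Epsin1.

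Of the excess surface reporter present when the train ended, we find that **about 14% still awaits retrieval in control and rescued cells, and about 37% after knockdown**.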